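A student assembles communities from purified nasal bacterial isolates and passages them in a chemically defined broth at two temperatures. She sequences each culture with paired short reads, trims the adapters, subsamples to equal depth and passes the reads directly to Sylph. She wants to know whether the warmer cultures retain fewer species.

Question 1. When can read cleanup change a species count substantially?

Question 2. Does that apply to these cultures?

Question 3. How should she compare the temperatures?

Answer 1. Scarce species are detected from few reads, so small removals can erase them. In host-rich metagenomes, very-sensitive-local, unpaired Bowtie2 host removal can lower Sylph richness by roughly two-thirds while hardly altering composition.

Answer 2. It does not. Purified isolates in defined broth bring no human background, and her reads never pass through a host filter. There is no filter stringency to test.

Answer 3. She should count species with identical Sylph settings and compare the temperatures as usual, treating independent cultures as replicates.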